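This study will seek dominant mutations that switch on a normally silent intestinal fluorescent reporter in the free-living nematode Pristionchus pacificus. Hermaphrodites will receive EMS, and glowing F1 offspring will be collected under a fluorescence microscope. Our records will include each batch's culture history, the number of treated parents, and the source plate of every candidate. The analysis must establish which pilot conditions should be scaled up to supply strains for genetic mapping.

The obvious plan would treat late L4s or young adults and rank batches by glowing F1s. That could reward mosaics, because EMS lesions become mutations after a variable number of divisions, sometimes reaching an embryo's intestine but missing its germline.

We will instead treat synchronized young larvae, at a germline stage comparable to C. elegans L2, allowing fixation within the parent. Delayed fixation should also keep sibling jackpots small. We will establish the timing on pilot plates.

Parents will be spread across many plates and their entire broods screened. Several candidates per positive plate will be singled and their F2 scored.

The transmitting fraction will be candidates with glowing F2 divided by fertile candidates. A low value will prompt earlier treatment. Batches will be ranked by independent heritable lines per treated parent, counting at most one line per plate.

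This reasoning comes from limited C. elegans evidence and may not transfer, so we will include an older batch as a check before scaling up.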